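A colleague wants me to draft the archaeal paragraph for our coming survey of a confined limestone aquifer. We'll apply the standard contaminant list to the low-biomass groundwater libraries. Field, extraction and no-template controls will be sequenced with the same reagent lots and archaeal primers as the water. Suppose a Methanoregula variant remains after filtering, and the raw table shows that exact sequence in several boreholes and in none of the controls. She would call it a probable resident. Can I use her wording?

Most people would start by pointing out that Methanoregula survived the contaminant list and suits anoxic groundwater. Alone, that wouldn't persuade me. An unlisted genus always survives, and methanogens are among the sequences found in subsurface extraction blanks. If we had no blanks, or had amplified them only for bacteria, I'd have to leave its origin open. The same would go for a variant about as common in blanks as in water.

Our design already deals with this. The controls belong to this survey, share the samples' reagent lots and use primers that amplify this very organism. They cover both field handling and bench work. The comparison is at the level of the exact sequence, in the raw table, so filtering can't have hidden anything. Recurrence across boreholes together with absence from all those controls is just the evidence that "probable resident" calls for.

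I see nothing further to request. If the table comes out that way, I'll keep the usual filtering, cite the controls as our support and use her wording.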